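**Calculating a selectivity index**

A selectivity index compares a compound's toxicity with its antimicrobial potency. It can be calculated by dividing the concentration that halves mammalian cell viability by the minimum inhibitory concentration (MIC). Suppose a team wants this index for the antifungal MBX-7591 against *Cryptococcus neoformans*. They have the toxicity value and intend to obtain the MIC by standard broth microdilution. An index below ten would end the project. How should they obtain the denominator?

They should measure it twice, in air and in 5% CO2. Standard microdilution uses air, where MBX-7591 has little effect on *C. neoformans*. In broth under 5% CO2, it inhibits this yeast at about 2 µg/mL. An air MIC alone therefore gives a large denominator and a small index, and could end the project without revealing the compound's activity.

1. Fill two plates with matching twofold dilutions of fully dissolved drug in RPMI 1640 containing 165 mM MOPS at pH 7. Reserve wells without drug and wells without cells. Omit fatty acid supplements, as oleic acid opposes the drug.
2. From a single suspension, bring the inoculated wells to 1,000 cells/mL in 200 µL. Apply gas-permeable membranes.
3. Incubate for 72 hours at 35°C, with one plate in each atmosphere.
4. If drug-free growth is weak or the pH shifts, repeat with a different isolate or pH-matched medium.
5. Using each plate's own controls, find the lowest concentration that prevents visible growth. Accept a repeatable fall of fourfold or more in CO2 as real. Agreement within twofold means air suffices for that compound and isolate.
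6. Divide the toxicity value by each MIC. Report both MICs and both indices, labeled by atmosphere. An MIC above the tested range gives only an upper limit for its index.

A student might ask, "Does anyone know why the gas matters so much?" The reason is still unexplained. MBX-7591 lowers the membrane fatty acid oleic acid in *Aspergillus fumigatus*, although CO2 does not alter its potency against that mold. In the yeast, CO2 might remodel the membrane, or it might add enough stress to make partial inhibition look complete. Which MIC better anticipates a cure is also open. The team needs neither answer to proceed, and should continue the project if either index reaches ten.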